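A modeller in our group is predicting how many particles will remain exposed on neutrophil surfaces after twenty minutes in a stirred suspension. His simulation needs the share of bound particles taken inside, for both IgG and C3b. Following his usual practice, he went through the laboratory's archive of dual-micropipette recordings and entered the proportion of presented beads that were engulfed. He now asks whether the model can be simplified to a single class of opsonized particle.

Most people would first compare the archived proportions and merge the classes if they agree. However, pipette presentation can produce that agreement even though C3b beads bound in suspension enter less often than IgG beads. Merging would then underpredict exposed C3b particles. There is no general correction factor, so the archive should supply only mechanical parameters.

He needs fresh inputs from shaken, serum-free samples, using about ten beads per cell for twenty minutes at 37°C. The beads should bear a covalent Atto647 oligonucleotide and matched coatings below saturation, alongside unopsonized controls. After chilling, paired halves spend ten minutes on ice with buffer or 1 µM complementary BlackBerry Quencher strand, and are fixed for cytometry.

Let U and Q be the respective whole-population neutrophil means after background subtraction, and r the fraction of free-bead fluorescence left by quenching. The internal share is f = (Q/U − r)/(1 − r), assuming unchanged brightness inside, and the exposed share is 1 − f. He should keep two classes unless these values agree within donors, and should not extend them to microbes.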